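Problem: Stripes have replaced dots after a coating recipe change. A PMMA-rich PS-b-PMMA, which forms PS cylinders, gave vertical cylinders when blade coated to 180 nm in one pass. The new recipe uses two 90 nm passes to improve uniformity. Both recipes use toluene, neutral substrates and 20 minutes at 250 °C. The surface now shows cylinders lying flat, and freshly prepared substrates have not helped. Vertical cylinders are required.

Likely cause: The two coats began ordering separately. Domains form faster than chains mix across the film, and once formed, they hinder diffusion. An orientation selected early can thus survive the entire bake. Equal thickness and equal heating do not ensure equal structure, and PS cylinders can lie flat in a stack despite standing upright in one coat.

Work through these checks.

1. Confirm that the first coat survives by measuring thickness after each pass. Roughly additive values suggest that it does, while substantial dissolution should weaken the effect. For reproducible test stacks, start with 1–3 wt% polymer in toluene, a speed of 15–35 mm/s and a gap near 50 µm, then adjust until the thicknesses add.
2. Anneal a 90 nm coat alone. This is the key reference, because each layer starts at that thickness. Predict that the layers will adopt its orientation and then join. Test that prediction, since a buried boundary differs from a substrate or free surface.
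3. Verify that both passes used the same polymer. If they differed, test both coating orders, expecting stacked native morphologies followed by hybrids. Pre-annealing the lower coat makes it a stronger template.
4. Heat one-pass and two-pass films of equal thickness and composition for roughly 5, 60, 300 and 1200 seconds, then quench below the glass transition. Differences that fade are transient, while lasting ones suggest trapping.
5. Infiltrate the PMMA with metal oxide, remove the polymer and examine cross-sections. The PS cylinders will appear as channels in the oxide. A seamless film may still owe its orientation to layering.

Remedy: If only the stack stays horizontal, return to one pass and improve uniformity through the coating settings. Do not count on extra baking.

Limits: The evidence is qualitative and covers one or two PS-b-PMMA coats totaling about 75–200 nm on neutral substrates. Separate early ordering is inferred. Other polymers, extra coats, spin coating and solvent annealing need their own checks.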